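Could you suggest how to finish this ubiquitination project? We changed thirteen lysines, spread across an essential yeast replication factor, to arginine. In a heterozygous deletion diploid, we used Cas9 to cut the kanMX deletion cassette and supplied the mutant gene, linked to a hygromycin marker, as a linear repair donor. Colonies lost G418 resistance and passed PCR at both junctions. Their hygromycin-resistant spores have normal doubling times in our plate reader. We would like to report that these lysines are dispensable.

Before reporting that, establish which arginines the spores carry. Cas9 determines where the break occurs, but your donor is not the only available template. The intact homolog can contribute lysine codons during repair, leaving the markers and junctions exactly as you expected. How often this happens in your design is unknown, and any loss favors normal growth.

1. Sequence the whole gene from genomic DNA of haploids descended from several independent colonies. Score all thirteen positions, watching those near donor ends or distant from the marker. Investigate double peaks as a possible extra wild-type copy.
2. Confirm four viable spores and 2:2 resistance. Where resistant spores die, sequence the diploid's integrated allele, since it may be the complete mutant.
3. Name strains by their actual substitutions. Restored lysines are untested, and their return does not prove importance.
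4. If losses recur, introduce the full allele with its own promoter on a centromeric plasmid. Sporulate, recover deletion haploids with the plasmid, and sequence again. Compare them with wild type on the same vector, because copy number varies.

Then report dispensability for the confirmed lysines under your growth conditions.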